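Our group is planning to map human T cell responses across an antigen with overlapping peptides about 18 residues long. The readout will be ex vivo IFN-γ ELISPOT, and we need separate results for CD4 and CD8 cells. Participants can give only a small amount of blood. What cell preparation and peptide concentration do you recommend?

Use one separation and two concentrations. Pull out CD8 cells with Dynabeads and assay them still attached, at 3.3 µg/ml per peptide, adding no presenting cells. Their counts should approximate those from conventional CD4 depletion. The leftover cells provide your CD4 readout at 0.33 µg/ml, so you need half the blood that separate depletions require. A shared low dose can hide CD8 responses, whereas a shared high dose, or selecting CD4 cells onto beads, may shrink CD4 counts roughly threefold. Those sizes are provisional, so verify the setup in a few known responders.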